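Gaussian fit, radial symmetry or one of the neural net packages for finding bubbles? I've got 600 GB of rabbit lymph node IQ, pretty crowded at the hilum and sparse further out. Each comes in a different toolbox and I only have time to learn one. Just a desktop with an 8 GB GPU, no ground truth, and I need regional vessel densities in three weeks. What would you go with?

I'd go with radial symmetry, in PALA if you have MATLAB. It's fast on a CPU and needs no training. Gaussian fitting is slower and also struggles with overlap, while a network could help at the hilum but would be hard to validate in three weeks.

1. Tune on a few blocks covering both regions, with and without the particle cap. It keeps the brightest peaks, so it may erase faint outer vessels even when set above your expected bubble count. Uncapping admits false detections, so suppress clutter before localizing and threshold against local noise until an avascular patch stays nearly empty.

2. Time one block and extrapolate, then freeze the settings, with no cap that frames routinely reach, and batch from an SSD, saving localizations so you can retrack cheaply.

3. Measure vessel area fraction on a fixed grid over matched durations, since raw counts mostly reflect bubble delivery.

If hilar bubbles overlap, use later washout frames or separate by flow direction, and flag that density as a possible underestimate.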